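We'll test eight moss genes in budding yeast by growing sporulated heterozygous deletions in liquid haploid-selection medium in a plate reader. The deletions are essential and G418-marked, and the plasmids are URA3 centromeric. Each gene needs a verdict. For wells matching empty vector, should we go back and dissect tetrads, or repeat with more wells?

Turbidity adds together everything that grows, so a slow minority can disappear beneath unrelated growth, however often you measure it. Here, cells escaping selection could swamp weakly rescued spores, and you would reject a functional moss gene.

On agar, Magic Marker selection can miss roughly a third of real rescue, partial or even native, probably partly through such masking. Results vary among labs, and I'm only inferring the risk in liquid, so check by dissecting.

Take every negative, with vector and native controls, through twenty tetrads or more, until about fifteen wild-type spores carry plasmid. Give them a week on nonselective agar. Accept recurring small or third survivors as rescue when they withstand G418, grow without uracil and die on 5-FOA.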